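In spleens of unimmunized C57BL/6 mice, the standard virtual memory CD8 T cell (TVM) gate includes a distinct, Helios-enriched Ly49+ population. When you count, sort or profile TVM across ages or genotypes, the unsplit gate can hide a change in one fraction or credit it to the other.

Genotype shifts the mixture because the fractions have different requirements. Deleting T-bet in mature T cells detectably reduces only Ly49− cells, and deleting the TGF-β receptor moves the fractions in opposite directions. They also age differently. Ly49− TVM keep rising in frequency, whereas Ly49+ CD44hi CD122hi cells peak in middle age and then decline, with wide variation among old mice.

Function differs too. After transfer into Rag1−/− mice, only the Ly49− fraction gives detectable early protection against Listeria. Freshly isolated Ly49+ Helios+ cells make no IFN-γ in response to PMA/ionomycin, although Ly49+ Helios− cells can.

The Ly49+ cells may be a separate regulatory lineage, or they may be a self-reactive state within TVM. Reporting both fractions and the total works either way.

The unsplit gate is still right when your conclusion concerns only the total pool, or its need for Eomes, which both fractions require. It also gives the right fold change in cell numbers when the measured Ly49+ share is equal across groups. Even then, separate a sizable Ly49+ fraction for functional assays or sequencing.

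One way to split the gate is to add anti-Ly49C/F/I/H (clone 14B11) in its own channel. Gate live singlet CD8 T cells, then CD44hi CD122hi CD49dlo cells, and divide these by Ly49. Helios enrichment in the Ly49+ fraction of a fixed aliquot confirms the phenotype, though not suppressive function. Measure the Ly49+ share, f, in each mouse. Ly49− frequency equals gate frequency × (1 − f). Report cells per spleen too.

Results differ between labs, so check how much the split matters in your own mice. Do the same for other strains, other tissues, germline knockouts and infected mice, where the effect is not established. Before your main experiment, stain a few mice per age or genotype for Ly49, using larger groups beyond 20 months, and calculate your comparison with and without the Ly49+ cells. Wherever the answer changes materially, split the gate in every group and report both fractions and the total.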